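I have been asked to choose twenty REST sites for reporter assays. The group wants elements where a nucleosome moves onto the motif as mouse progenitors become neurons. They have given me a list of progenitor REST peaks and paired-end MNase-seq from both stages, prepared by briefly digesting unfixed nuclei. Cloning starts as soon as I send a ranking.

My ranking depends on what I count as a nucleosome. Occupied REST sites can release fragments of about 122–137 bp, so a 130–200 bp filter could make a bound motif look already covered. A real replacement might then score as no change.

I will build nucleosome profiles from 162–188 bp fragments, since brief digestion often leaves linker attached. The 122–137 bp fragments get their own track, and 138–161 bp stays out, although that sacrifices the 147 bp reads. Reports from different labs conflict, so I should first plot length against distance from the motif in progenitors and put my minimum above the central cluster.

Provided digestion is comparable, I can then cluster sites by their progenitor central signal and follow both tracks into neurons. Sites that lose short fragments and gain long ones over the motif go first.

That ranking is provisional, because my filter could hide fragile nucleosomes. Before anyone clones, I want REST ChIP at both stages and H3 ChIP after light and heavier digestion.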